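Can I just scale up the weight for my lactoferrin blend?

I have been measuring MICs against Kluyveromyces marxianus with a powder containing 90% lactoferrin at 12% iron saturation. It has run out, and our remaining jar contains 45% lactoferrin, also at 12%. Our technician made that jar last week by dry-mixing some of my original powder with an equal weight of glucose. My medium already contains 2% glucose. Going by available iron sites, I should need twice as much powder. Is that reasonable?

Yes, double it. Counting available iron sites becomes unreliable when you compare lactoferrins with different fragment contents, as can happen between suppliers or lots. Your blend came from the very same powder, so intact protein and any fragments were diluted equally, and the added glucose is minor beside what your medium contains.

The ratio is (0.90 × 0.88) / (0.45 × 0.88) = 2. Mix the jar well, weigh out twice the mass and run your normal assay. Expect the same MIC in terms of lactoferrin, give or take one twofold dilution.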